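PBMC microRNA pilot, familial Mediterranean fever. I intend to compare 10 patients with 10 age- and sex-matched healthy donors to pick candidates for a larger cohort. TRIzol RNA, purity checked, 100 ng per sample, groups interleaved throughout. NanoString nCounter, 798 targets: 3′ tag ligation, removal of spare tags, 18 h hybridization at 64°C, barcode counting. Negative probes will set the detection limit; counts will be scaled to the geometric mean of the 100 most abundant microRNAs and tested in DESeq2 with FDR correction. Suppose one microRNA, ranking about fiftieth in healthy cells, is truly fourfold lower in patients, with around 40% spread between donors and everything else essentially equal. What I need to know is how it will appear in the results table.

The first thing to check is whether a fourfold drop leaves your microRNA above background. With 100 ng of PBMC RNA, a species ranking about fiftieth should give roughly several hundred counts, while negative probes usually give a few tens at most. Background could compress the ratio a little: true signals of 400 and 100, each with 15 background counts, would read as a 3.6-fold difference. Losing the result would require healthy counts already close to the detection limit, which is unlikely at that rank. Keep targets detected in either group so that low patient values cannot remove it.

Your microRNA also belongs to the 100 used for scaling, so normalisation absorbs some of its change. However, a fourfold fall in one member moves the geometric mean by only the hundredth root of four, about 1.4%. That turns fourfold into about 3.95-fold and barely moves the other targets. Give DESeq2 the raw counts with your scaling supplied as size factors.

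A 40% spread between donors corresponds to a standard deviation of about 0.55 on the log2 scale. With ten people per group, the standard error of the difference is roughly 0.25, and counting noise adds little. Your two-unit change is therefore around seven or eight standard errors, whereas even a Bonferroni correction across 798 targets requires only about four.

You should see it at or very near the top of the table, clearly lower in patients, with a log2 fold change near −2 with healthy donors as the reference, perhaps softened to −1.7 or −1.8 by background. Expect a 95% interval of roughly 0.5 either side and an adjusted p value well below 0.001. The other targets should cluster around zero, with few if any passing FDR correction, making this a clear candidate for your larger cohort.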